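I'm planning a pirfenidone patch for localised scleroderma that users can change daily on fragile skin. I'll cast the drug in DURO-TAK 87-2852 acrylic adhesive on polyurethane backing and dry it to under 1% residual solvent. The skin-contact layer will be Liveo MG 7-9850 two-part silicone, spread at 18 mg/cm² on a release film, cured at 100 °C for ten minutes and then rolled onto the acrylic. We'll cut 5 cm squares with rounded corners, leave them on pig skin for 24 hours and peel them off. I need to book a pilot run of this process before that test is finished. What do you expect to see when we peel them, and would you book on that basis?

A silicone coat of 18 mg/cm² is about 180 µm thick, and this grade cures to a soft, tacky gel. On removal, the load passes from polyurethane to acrylic, from acrylic to silicone, and from silicone to skin. Whichever junction takes least work to open will let go.

Poisoning of the platinum catalyst by drug or acrylic is unlikely, because the silicone cures separately. Heat crosses such a film in under a second, so ten minutes at 100 °C should be adequate. Residual solvent below 1% should soften things only slightly. Pirfenidone could diffuse across the gel within hours, but probably dissolves too sparingly in silicone to weaken its bulk. Rounded corners should limit edge lifting.

The separate cure has another consequence, though. By the time the layers meet, the silicone is already a network, with little ability to mix with or bond to the acrylic. Cured silicone is also the kind of surface used to make acrylic adhesives release. Rolling gives close contact, and the gel supplies some tack, but I would estimate only tenths of a newton across a 25 mm strip.

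On the other face, the gel has 24 hours to settle into furrows and around hair stubs. Its grip there could plausibly reach half a newton to a newton over the same width. These estimates are rough, but wear time helps the skin bond while doing little for the smooth buried interface. A clean release from the casting film would offer little reassurance, since that film is designed to let go. Damp or greasy pig skin might also release easily and flatter the construction.

I expect the backing and acrylic to peel away while the silicone stays on the skin, in patches or as a sheet, so I would not book the pilot for this process. I put the chance of unacceptable separation at roughly three in four. The one check I would wait for is the planned 24-hour peel, on clean, dry-surfaced skin, with both faces inspected to locate the silicone. A short booking delay costs much less than piloting a laminate that needs its anchorage redesigned.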